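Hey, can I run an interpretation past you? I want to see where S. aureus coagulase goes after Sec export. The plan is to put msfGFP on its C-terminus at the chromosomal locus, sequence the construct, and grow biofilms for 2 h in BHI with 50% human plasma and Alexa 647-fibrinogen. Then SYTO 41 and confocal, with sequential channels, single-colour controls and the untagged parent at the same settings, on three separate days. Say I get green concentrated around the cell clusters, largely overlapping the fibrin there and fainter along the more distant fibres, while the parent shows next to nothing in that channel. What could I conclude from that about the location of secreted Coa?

Let's start with what carries the green, since proteolysis could release msfGFP from Coa. Free GFP diffuses at very roughly 50 to 100 square micrometres per second, so it leaves a 10 micrometre cluster in about a second, against two hours of growth. Fibrin pores are far wider than this 4 nanometre protein, and it has no particular affinity for fibrin. Even substantial cleavage would therefore give us diffuse haze and weaker signal, rather than decorated fibres. A fragment retaining Coa's fibrinogen-binding repeats could stick, but it would have to dominate the signal and localise differently to mislead us. That seems unlikely this early, with secreted proteases still low and plasma inhibitors abundant.

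Next, could we be saturating nearby binding sites and pushing Coa outwards? Half-strength plasma supplies roughly 4 micromolar fibrinogen and 0.7 micromolar prothrombin, against probably nanomolar Coa overall, and the fusion is at its native locus. Artificial overflow is unlikely. Your parent and single-colour controls also cover autofluorescence and bleed-through.

So we can conclude that, at two hours, secreted Coa is concentrated around the clusters in association with the local fibrin, with less detected along distant fibres. That describes the retained, fluorescent pool, since dilute soluble Coa would be hard to see. We can't resolve whether it binds the cell wall or the adjacent fibrin, or infer activity from position. An anti-GFP blot would confirm that the fusion is full length, but your localisation reading is reasonable.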